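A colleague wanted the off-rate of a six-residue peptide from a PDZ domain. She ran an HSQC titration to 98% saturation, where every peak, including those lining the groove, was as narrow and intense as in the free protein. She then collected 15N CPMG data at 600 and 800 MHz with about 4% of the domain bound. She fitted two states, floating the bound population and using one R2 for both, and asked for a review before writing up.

Her fit is appropriate. The assumption to examine is the shared R2, which fails when a complex moves among conformations that broaden its resonances. The fit then accounts for the extra relaxation by shrinking the bound population, pB, and Kd comes out too high even though the shift differences are right. Such a complex tends to reveal itself through binding-site peaks that remain weak near saturation, and it calls for fixing pB from the titration and freeing the bound R2.

Her groove peaks were fully narrow and intense at 98% saturation. The bound state therefore relaxes much as the free state does, and extra R2 parameters would have nothing to explain.

She should keep the model, with global kex and pB and one |Δω| per residue, and report koff = (1 − pB)kex. As a routine check, she can calculate Kd = (1 − pB)(L/pB − P), where L and P are total peptide and protein, and compare it with the titration value, allowing for concentration errors. Then kon = koff/Kd completes the analysis.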